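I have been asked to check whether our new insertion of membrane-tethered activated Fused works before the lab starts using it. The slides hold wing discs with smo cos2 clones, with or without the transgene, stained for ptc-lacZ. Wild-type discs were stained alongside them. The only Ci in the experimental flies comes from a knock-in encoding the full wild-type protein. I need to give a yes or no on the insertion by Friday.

The usual approach treats a reporter rise as proof of working Fu, and its flaw is that a good kinase can fail that test. Without Cos2, Fu leaves Ci lacking a site cluster unchanged or even inhibits it. These flies, however, make wild-type Ci with every site intact, which Fu stimulates strongly without Cos2. I can therefore use the ordinary reading. I will divide clone intensity by the wild-type border intensity, subtract the value without the transgene from the value with it, and approve the insertion if activity clearly rises.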